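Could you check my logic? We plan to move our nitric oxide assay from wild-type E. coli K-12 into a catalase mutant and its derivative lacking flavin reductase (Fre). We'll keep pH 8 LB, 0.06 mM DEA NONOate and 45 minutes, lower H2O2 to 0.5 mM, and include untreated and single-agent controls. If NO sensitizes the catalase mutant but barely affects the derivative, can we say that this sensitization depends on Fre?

Keeping a dose after deleting its main target always makes me pause, because a compound's leftover effects can offset one another. For NO, that takes a surplus. At around 0.6 mM donor, protection against peroxide, possibly from iron binding, can erase the sensitization that a catalase mutant would otherwise show.

You are using a tenth of that. Your 0.06 mM is enough to stop respiration, which drives the second pathway, and lies in the range where sensitization remains visible. The surplus that would obscure it is absent.

Go ahead at those doses. For each strain, divide combined survival by the product of the single-agent surviving fractions. A ratio well below one that approaches one upon deleting fre would support your conclusion.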